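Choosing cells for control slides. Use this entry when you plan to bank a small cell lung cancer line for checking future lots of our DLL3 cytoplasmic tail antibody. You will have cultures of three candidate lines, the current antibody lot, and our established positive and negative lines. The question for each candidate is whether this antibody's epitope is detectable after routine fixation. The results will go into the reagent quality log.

A negative tail stain needs follow-up when someone uses it to infer that tarlatamab has nothing to bind. The drug attaches to DLL3's extracellular domain, and patients with abundant tail-negative circulating tumor cells can still respond. Here the question concerns only the tail epitope itself, so the ordinary controlled stain answers it directly.

1. Harvest the three candidates and both established controls on the same day. Handling them together keeps differences in preparation from looking like differences between lines.

2. Fix the cells in 0.5% paraformaldehyde for 10 minutes, then wash. A future control must perform under the fixation used for real samples.

3. Permeabilize and block all preparations alike. The antibody has to reach the inner side of the membrane, and blocking reduces nonspecific signal.

4. Apply the tail antibody at 0.375 μg/mL, or at the concentration established by titrating this lot. Too little misses weak cells, and too much raises the background.

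5. Wash, complete the usual detection step, and add a nuclear stain. Visible nuclei let you count the cells that have no antibody signal.

6. Image the established controls first, and hold the settings constant afterward. If the positive line is dark or the negative line is bright, repeat the run, since the candidates cannot be interpreted.

7. Set the threshold from the negative line, and divide stained cells by all intact cells for each candidate. Note brightness and uniformity too, because a patchy control makes a weak lot harder to recognize.

8. Log each line as "DLL3 cytoplasmic epitope detected" or "DLL3 cytoplasmic epitope not detected". This states exactly what was measured.

Neither an extracellular stain nor sequencing would change these entries. Accept the tail result, and bank a candidate that stains clearly and evenly.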